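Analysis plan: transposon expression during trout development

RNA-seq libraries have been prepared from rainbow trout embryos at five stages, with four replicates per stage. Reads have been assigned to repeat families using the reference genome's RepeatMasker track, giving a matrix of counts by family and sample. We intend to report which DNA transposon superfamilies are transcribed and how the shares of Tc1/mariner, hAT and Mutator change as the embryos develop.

Family identities will be settled before any rows are summed. Each read takes its superfamily from the track, which took it from a library consensus. A misnamed consensus would therefore move all its reads into the wrong group, consistently across replicates and regardless of mapping stringency. For Mutator in a vertebrate, that could be the entire signal.

1. **Sequences.** We will obtain the consensus for each DNA transposon family with reads and translate its six frames.
2. **References.** Translations will be compared with trusted transposases covering diverse Mutator-like elements (MULEs), hAT, P and the other superfamilies. No tested entry will serve as a reference. Several divergent, known MULEs will be held back as positive controls and must pass.
3. **Primary criterion.** Candidates will be added by profile alignment to a curated DDE domain alignment. Acceptance requires agreement at the catalytic triad and in the conserved blocks surrounding it. Borderline sequences will enter a maximum-likelihood tree, from which unalignable sequences will be excluded.
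4. **Secondary evidence.** Genomic copies will be inspected for target site duplications, typically 8–11 bp in MULEs. These, zinc fingers and the highly variable terminal inverted repeats will never suffice alone. Families lacking a recognisable transposase will remain unconfirmed unless they share termini and duplications with an accepted family.
5. **Missing families.** We will query the assembly by tBLASTn with one transposase from every known clade, apply the same criteria, and requantify reads if families are added. Any superfamily unknown in other salmonids will be re-examined, with horizontal transfer considered.
6. **Reporting.** Expression totals will include accepted families only, and unconfirmed families will have their own table. A superfamily with no accepted family will appear as "none confirmed", with raw reads footnoted. Should validation prove impossible, Mutator values will be flagged as unverified.

We will not infer absence from failure, because degraded and nonautonomous elements may lack the domain. The known labelling concern involves Mutator, and we assume no particular error rate for the other groups.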